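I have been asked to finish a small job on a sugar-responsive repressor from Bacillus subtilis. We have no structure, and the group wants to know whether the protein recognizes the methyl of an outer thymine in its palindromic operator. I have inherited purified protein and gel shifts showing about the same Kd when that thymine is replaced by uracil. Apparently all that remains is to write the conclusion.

What does that Kd tell me? It gives the net cost of losing the methyl. If the complex rearranges and recovers energy elsewhere, I could miss a real contact. Evidence for such compensation is thin, so I should check directly.

I need to add the methyl to a different base. I will order roughly 60-base-pair duplexes with T:A, U:A, C:G and 5-methyl-C:G, changing one half-site only, and measure all four affinities in replicate. Then I will judge RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)] against error, taking RT as 0.59 kcal/mol at 25 °C.

I also need DNase I footprints of the end-labeled T, U and methyl-C duplexes, free and saturated. The free lanes will show what the substitution alone does. A uracil difference appearing only with protein would mean that my inherited Kd describes a different complex.

Methylcytosine rescue with a normal footprint would support recognition, though DNA shape could also explain it. For today, I can write only that uracil has little net effect and contact is unresolved.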